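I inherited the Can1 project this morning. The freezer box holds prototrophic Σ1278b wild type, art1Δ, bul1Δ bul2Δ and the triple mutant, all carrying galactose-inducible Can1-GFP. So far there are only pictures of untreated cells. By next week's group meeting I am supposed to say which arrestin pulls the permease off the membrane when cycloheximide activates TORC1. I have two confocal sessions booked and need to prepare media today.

Most people would reach for proline to quieten TORC1, then add cycloheximide. That could make me dismiss every candidate, because Can1 then goes inside even without Art1 and Bul1/2. The evidence is limited, but my triple mutant lets me check it.

I'll grow everything on 10 mM ammonium sulfate, where cycloheximide still boosts TORC1. Arginine, lysine and histidine stay out so that transport cannot recruit Art1. I expect bul1Δ bul2Δ to keep its bright rim while art1Δ responds normally. If I need proline cultures, I'll trigger them with ammonium, deleting YPT6 to block recycling.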